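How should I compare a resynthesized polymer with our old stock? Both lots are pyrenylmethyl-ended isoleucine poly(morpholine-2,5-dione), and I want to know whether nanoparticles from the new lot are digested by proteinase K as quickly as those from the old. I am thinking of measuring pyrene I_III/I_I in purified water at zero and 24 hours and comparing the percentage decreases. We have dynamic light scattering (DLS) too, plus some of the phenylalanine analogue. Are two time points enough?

No, you need full time courses, and the change will be upward. The intact particles sit at roughly 0.6, which is already water-like. Proteinase K pushes that up by about 0.06 to 0.08 before the ratio gives back some of the gain. Two lots could peak hours apart and still look alike the next day, so compare when they peak.

1. Formulate both lots identically, adding the acetonitrile solution to 0.3% (w/v) poly(vinyl alcohol) in water and purifying afterwards. Repeated starting ratios should match to about 0.01.

2. Work at about 6.5 µg/mL in purified water. Your ratio is the 387 nm signal divided by the 376 nm signal, with excitation at 339 nm.

3. Test the direction with triplicates plus and minus 2 mM NaOH. Collect ratios and DLS count rates at the start and after 24 hours at 37 °C. You are looking for a rise and a loss of counts in the treated tubes only. It is still an open question how the isoleucine polymer responds to base, so run your phenylalanine analogue alongside it, since that one is known to rise. Do not expect the enzyme necessarily to reach the same final number.

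4. Digest fresh replicates of each lot at 37 °C with about 167 µg/mL proteinase K from a single stock. Take plenty of early readings and stay with it until the curves have clearly turned down. Peaks in this polymer family come at about one to ten hours.

5. Compare the peak times. Earlier means faster, just as DLS would rank them. You cannot get a percentage digested or a finishing time this way, because the peak arrives with about a third of the count rate remaining. DLS sizes also stop being trustworthy at that stage.

With a rising control, falling counts and flat blanks, treat the lots as similar in rate if their peak times differ by no more than your replicates do. If the blanks wander as much as the treated tubes, or nothing changes, compare the lots by DLS.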